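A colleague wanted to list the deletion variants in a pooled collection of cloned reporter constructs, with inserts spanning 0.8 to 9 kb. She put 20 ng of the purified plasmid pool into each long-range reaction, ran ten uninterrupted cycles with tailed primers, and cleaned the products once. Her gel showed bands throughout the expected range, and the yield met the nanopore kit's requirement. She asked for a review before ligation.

A single continuous PCR is the usual choice, and it can fall short when a few dozen mixed-length templates need about forty cycles to supply a library. That situation calls for four ten-cycle rounds, with bead purification and a third of the eluate carried into fresh mix each time.

Here, however, 20 ng of plasmid supplies billions of templates. Ten cycles already provide enough DNA, so there is no prolonged amplification to divide. The long bands are present, leaving no reason to fractionate either. She should ligate and sequence as planned.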